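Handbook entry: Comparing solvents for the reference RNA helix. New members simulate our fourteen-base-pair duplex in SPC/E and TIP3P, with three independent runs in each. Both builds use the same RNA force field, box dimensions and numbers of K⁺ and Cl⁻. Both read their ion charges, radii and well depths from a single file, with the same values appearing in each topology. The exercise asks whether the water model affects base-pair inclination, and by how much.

Solvent comparisons become ambiguous when each water brings its own ion parameters, because altered cation binding can reshape the helix. Here both topologies contain identical ion values, so the ordinary direct comparison is valid and no ion swaps are needed.

1. Discard the equilibration period of each run, because early frames still reflect the starting structure.
2. Average inclination over the central ten base pairs. The two pairs at each end can fray, which also makes end-to-end distance a poor measure.
3. Calculate one mean per run, then the mean and standard error for each water. Neighbouring frames are correlated and would understate the uncertainty if treated as independent.
4. Subtract the TIP3P mean from the SPC/E mean. Attribute a difference clearly beyond the replicate uncertainty to the water model, since nothing else changed. This includes any influence water has on where those same ions sit.
5. Record the RNA force field and ion set with the answer, because it applies to that combination and does not establish which water is more realistic.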